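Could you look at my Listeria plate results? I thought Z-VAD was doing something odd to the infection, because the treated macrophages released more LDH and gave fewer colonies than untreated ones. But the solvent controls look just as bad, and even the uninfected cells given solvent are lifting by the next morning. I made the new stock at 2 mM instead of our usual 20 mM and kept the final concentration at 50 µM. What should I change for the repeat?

The solvent is almost certainly the problem. Reaching 50 µM from a 2 mM stock is a 1 in 40 dilution, so, assuming it's DMSO, your cells got 2.5% instead of the usual 0.25%. That is enough to damage macrophages overnight, which explains the lifting and LDH. It probably explains the colonies too, since detached cells are lost in the washes and leaky ones let in any gentamicin you're using.

Remake the stock at 20 mM in fresh, anhydrous, culture-grade DMSO and freeze it in small aliquots at -20 °C. Add 2.5 µl per ml to warm medium and mix before it goes on the cells. Match the vehicle at 0.25%, and replace both drug and vehicle after washes. If you only have the 2 mM stock, 10 µM gives 0.5% DMSO, but may not fully inhibit caspases, so I'd get more powder.

Before infecting again, leave uninfected cells overnight in medium alone, 0.25% DMSO, 2.5% DMSO and 50 µM Z-VAD from the remade stock. Damage only at 2.5% confirms the explanation. If 0.25% also hurts, try a new bottle and aim for 0.1%.

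For the repeat, run medium, vehicle and Z-VAD, each with and without Listeria. Give each treatment its own full-lysis LDH control, and look at the monolayers before lysing for colonies. Plate at about two hours and again at six to eight, so you can separate uptake from growth before much cell loss occurs.

The current plate can't tell you what Z-VAD does. If it still raises LDH above a healthy vehicle control, consider necroptosis, which caspase inhibition can trigger in stimulated macrophages, and test whether 10 µM Nec-1s prevents it.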